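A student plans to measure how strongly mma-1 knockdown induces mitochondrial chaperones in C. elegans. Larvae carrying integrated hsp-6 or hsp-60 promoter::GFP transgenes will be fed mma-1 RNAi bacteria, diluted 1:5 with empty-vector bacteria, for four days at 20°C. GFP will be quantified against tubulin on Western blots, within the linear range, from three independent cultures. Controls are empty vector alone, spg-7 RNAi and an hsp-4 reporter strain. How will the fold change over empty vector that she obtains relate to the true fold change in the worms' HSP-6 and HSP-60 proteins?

The blot responds to GFP accumulated from an array of promoter fragments. If the worms' own chaperones did not rise at all, promoter activation could still give a strong GFP band, and the spg-7 and hsp-4 controls would behave as expected.

Copy number alone is a minor concern because it largely cancels within a strain. The baseline does not cancel. HSP-6 and HSP-60 are abundant housekeeping proteins throughout the animal, including the germline, where arrays are usually silenced. The reporters have low basal expression and respond mainly in the intestine. As a rough illustration, a tenfold rise in tissue holding a tenth of the native protein gives only 1.9-fold overall, while GFP could rise nearly tenfold.

The proteins also have different fates. GFP is stable and needs no import, whereas chaperone precursors must enter stressed mitochondria or risk degradation. This probably widens the gap.

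Her fold change will therefore most likely overstate the protein increase, possibly severalfold, with no fixed conversion factor. She can report it as promoter reporter induction. To measure the chaperones themselves, she should probe the same lysates with antibodies against HSP-6 and HSP-60, or use targeted mass spectrometry.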